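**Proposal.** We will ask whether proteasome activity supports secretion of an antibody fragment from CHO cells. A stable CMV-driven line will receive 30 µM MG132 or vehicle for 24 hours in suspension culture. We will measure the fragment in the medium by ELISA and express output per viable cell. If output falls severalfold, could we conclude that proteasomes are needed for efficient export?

**Review.** Many readers will worry that the drug simply leaves fewer cells, but reporting output per viable cell addresses that.

My concern is that export is inferred from a product that the treated cells must first synthesise. When an intervention impairs any step needed to create a readout, the loss gets blamed on the process being studied. Yeast researchers face this with DTT, which induces recycling of the endoplasmic reticulum but probably suppresses the reporter cleavage that reveals it, making a strong response look weak. Here the exposed step is the supply of mRNA. A shortage would lower the ELISA value and be mistaken for an export defect.

The conclusion would therefore not follow. Driving a gene from CMV does not insulate its transcript from MG132. In chicken hepatoma cells, extended high-dose treatment can reduce the message and lower protein severalfold in both cells and medium. The cause is unknown, and some systems respond in the opposite direction, so CHO cells must be checked. Please measure transgene mRNA and cellular protein alongside every ELISA sample, and pilot 1–10 µM for 2–8 hours. An export defect should show protein retained in cells with mRNA preserved. If transcript and both protein pools decline, report reduced expression and leave export unresolved.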